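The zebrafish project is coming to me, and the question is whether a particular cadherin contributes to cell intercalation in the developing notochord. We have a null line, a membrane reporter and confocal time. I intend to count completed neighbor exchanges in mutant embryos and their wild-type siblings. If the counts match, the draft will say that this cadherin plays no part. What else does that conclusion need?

It needs embryos in which mutant and normal cells meet, which my null line alone cannot supply. I am thinking of the fly pupal retina, where cone cells appear to rearrange normally in animals lacking Roughest, but sometimes fail when only the pair gaining contact lacks it.

I'll make marked mosaics and record the genotype of every cell in and around each exchanging group. I'll keep separate tallies for mutant cells that are separating, joining or surrounding, split by whether one or both of a pair are mutant. After wild-type groups in the same tissue finish, I'll compare each tally's failure fraction with that of groups mutant throughout, surroundings included.

Is this sure to uncover something? No. The behavior is known for Hibris and Roughest in one slow, stereotyped fly rearrangement, and its extension to a fish cadherin isn't established. What I can rely on is that extra null embryos will never test mixed boundaries, and that excess failures in a mixed class would expose a hidden effect. I'll score the mosaics before we write "no part."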